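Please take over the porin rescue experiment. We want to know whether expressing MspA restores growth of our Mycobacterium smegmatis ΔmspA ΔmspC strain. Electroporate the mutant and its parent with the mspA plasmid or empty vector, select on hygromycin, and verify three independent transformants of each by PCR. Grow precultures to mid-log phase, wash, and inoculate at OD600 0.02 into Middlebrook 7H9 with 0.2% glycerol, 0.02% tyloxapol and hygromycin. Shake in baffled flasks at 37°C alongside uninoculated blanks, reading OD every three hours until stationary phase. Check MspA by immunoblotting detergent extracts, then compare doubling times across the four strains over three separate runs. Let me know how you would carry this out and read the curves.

My first question is whether the growth window is long enough to show a rescue. Taking rough doubling times of three hours for the parent and four to six for the mutant, the climb from OD 0.02 to 0.6 is about five doublings, or fifteen to thirty hours. Readings every three hours give five or more points per slope, although I would need overnight cover.

Could the medium hide the defect? Glycerol at 0.2% is roughly 25 mM, which might drive adequate uptake through the remaining porins. However, phosphate and other hydrophilic nutrients also depend on these channels, and the two empty-vector strains directly establish whether there is a gap to close. That much glycerol should support an OD of a few units, so it will not run out during the interval I would fit. Oxygen should also keep pace in baffled flasks at these densities, and tyloxapol limits clumping without supplying fatty acid as Tween would.

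I also wonder about faster-growing suppressors, such as cells that activate another porin. With a rough 1.5-fold rate advantage, a rare variant gains only about sixfold over five doublings. Earlier takeover is possible, but should show up as disagreement among transformants or an unexpectedly fast empty-vector mutant. Hygromycin burden is shared across strains, while the parent carrying mspA and the immunoblot would help expose harmful overexpression.

I would go ahead as planned, and I am fairly confident the comparison will be informative. I would fit the logarithm of blank-corrected OD against time over the exponential stretch, within the photometer's linear range. If the mutant expressing MspA approaches the parent's doubling time while its empty-vector counterpart stays slow, I would read that as rescue. An intermediate rate would suggest partial rescue, to be interpreted alongside the MspA level.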